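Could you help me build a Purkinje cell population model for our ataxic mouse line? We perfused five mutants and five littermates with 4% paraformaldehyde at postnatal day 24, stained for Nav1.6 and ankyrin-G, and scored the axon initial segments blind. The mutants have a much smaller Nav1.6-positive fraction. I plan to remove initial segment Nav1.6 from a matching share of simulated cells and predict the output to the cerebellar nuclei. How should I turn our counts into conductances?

Counts like yours arise when enough antibody binds in fixed tissue to lift a segment above background. Paraformaldehyde probably masks the epitope, and a weak antibody adds to the problem, so segments containing Nav1.6 can score negative. The undercount can differ between genotypes despite matched processing and blinding. Your entire deficit could vanish with better detection, so restain before modeling either absent or reduced channel.

1. Perfuse new mice with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix overnight in that fixative.
2. Cryoprotect overnight in 10% sucrose, then overnight in 30%. Freeze in OCT and cut at 20 µm.
3. Rehydrate and block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Pilot Nav1.6 antibodies and dilutions on controls. Apply the best with anti-Kv1.2 in blocking buffer overnight at room temperature.
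5. Apply secondaries for two hours, with three ten-minute washes before and after, and mount.
6. Find segments by the Kv1.2-positive basket cell pinceau surrounding them, since ankyrin-G crowds the granule layer. Confirm that both genotypes have pinceaux.
7. Calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments per mouse. Nearly all control segments should be positive. If they fall well short, improve detection before comparing.

How much glyoxal contributes independently of the antibody is unknown. You can check by changing the fixative while keeping the antibody and landmark constant.

If the gap closes, drop the channel-free subpopulation from your model. If it persists with good detection, that subpopulation becomes a reasonable hypothesis. Either way, take your conductances from sodium current recordings, because current can fall while the positive fraction, mRNA and total protein remain unchanged.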